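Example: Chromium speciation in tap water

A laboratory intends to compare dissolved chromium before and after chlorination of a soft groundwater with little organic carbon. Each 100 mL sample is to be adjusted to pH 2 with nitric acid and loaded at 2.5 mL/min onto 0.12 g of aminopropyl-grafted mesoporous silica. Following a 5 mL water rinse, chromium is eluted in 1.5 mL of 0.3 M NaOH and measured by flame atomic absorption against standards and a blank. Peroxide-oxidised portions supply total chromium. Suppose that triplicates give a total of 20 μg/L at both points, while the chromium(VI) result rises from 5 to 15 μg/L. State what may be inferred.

Flame absorption responds to chromium in any oxidation state, so I am relying on the column for selectivity. Could chromium(III) be contributing? At pH 2 the amines are protonated, attracting HCrO4⁻ and repelling Cr³⁺, while the silanols are largely uncharged. Anionic organic complexes could be retained, but this water has little organic carbon, and the rinse removes most entrained sample. If no oxidation had occurred, I would expect similar readings at both points. To fake the rise, two thirds of the original chromium(III) would have to start binding and eluting only after chlorination, which is implausible.

Could the signal be too small or partly lost? The roughly 67-fold enrichment gives about 0.33 and 1.0 mg/L, both measurable by flame. Nitrate competes for the sites, but both samples receive essentially the same acid, and their matching totals argue against a threefold difference in recovery.

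I infer that chlorination oxidised about 10 μg/L of chromium(III) to chromium(VI), consistent with chlorine's known chemistry. Chromium(VI) rose from 25% to 75% of an unchanged dissolved total, and chromium(III), by difference, fell from about 15 to 5 μg/L. Measuring total chromium alone would have missed this shift towards the more toxic form.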